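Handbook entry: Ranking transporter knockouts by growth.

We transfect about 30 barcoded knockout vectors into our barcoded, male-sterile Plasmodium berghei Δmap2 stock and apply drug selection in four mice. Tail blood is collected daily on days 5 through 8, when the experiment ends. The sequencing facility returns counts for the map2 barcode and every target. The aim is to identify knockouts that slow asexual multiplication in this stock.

Use the ordinary blood growth analysis. Δmap2 becomes a concern in crosses followed through mosquitoes, where its barcode can decline unpredictably after fertilization. Every sample here is mouse blood, so that effect has no opportunity to act, and you can keep this stock.

1. Take day 5 as the baseline, because selection should by then have cleared parasites without a target barcode.
2. Divide each target's count by the sum of target counts. All mutants carry the map2 barcode, so it does not distinguish between them.
3. Flag targets starting below about 1%, since sampling noise makes their trends unreliable.
4. Fit log frequency against day within each mouse. The slope estimates growth relative to the pool.
5. Average the four slopes and report their spread, because the mouse is the unit of replication.
6. Confirm slow growers as clones. Before extending a conclusion beyond this stock, run the pool in wild-type parasites, which reveals whether the defect depends on the background.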